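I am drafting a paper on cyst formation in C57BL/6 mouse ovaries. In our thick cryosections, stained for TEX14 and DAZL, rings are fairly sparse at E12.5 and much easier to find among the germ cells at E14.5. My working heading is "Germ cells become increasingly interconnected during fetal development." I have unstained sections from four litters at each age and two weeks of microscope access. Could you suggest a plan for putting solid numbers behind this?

Hold off on that heading until you have counted with RacGAP. TEX14 is added progressively to bridges that already exist. Expect it on roughly half of them at your earlier age and about nine-tenths at your later one, which is enough to produce almost a twofold rise with constant connectivity.

1. Stain the spare sections for RacGAP, TEX14 and DAZL, processing both ages together. Include a membrane marker if you can.
2. Acquire stacks with steps of 0.5 µm or finer, since a bridge is only about 1 µm across.
3. Keep TEX14 out of view while you identify bridges. This matters most, because insisting on both signals would reproduce your original undercount. Mark every RacGAP ring, or bar seen from the side, connecting two DAZL-positive cells. Verify its position in three dimensions, as ordinary midbodies and remnants stain too. Call the total B.
4. Display TEX14 and classify each marked bridge as absent, partial or complete. Partial and complete together make T. Early labeling often consists of patches on the ring's inner layer.
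5. Check that TEX14 bridges lacking RacGAP are rare. If they are common, troubleshoot the stain.
6. Count the germ cells, N, within the same volume.
7. For each ovary, calculate B/N for bridge abundance, 2B/N for connections per cell and T/B for the maturing or mature fraction.

Your heading is supported if B/N increases. If B/N stays level or falls while T/B increases, write about bridge maturation instead. Trust your own T/B over my estimates, which have a narrow evidence base, and acknowledge that staining cannot show whether each RacGAP-only ring is open or will persist.

If the new stain fails, describe your counts as "TEX14-positive bridges," explain that maturation could account for the increase, and do not derive cyst sizes from them.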